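A system that is already supplied with something responds weakly to more. Biochemists identify a binding protein's ligand by the rise in melting temperature that it causes, yet the true ligand sometimes causes none, probably because the protein was purified with its site occupied. Repeated dialysis can uncover the response.

**Worked case**

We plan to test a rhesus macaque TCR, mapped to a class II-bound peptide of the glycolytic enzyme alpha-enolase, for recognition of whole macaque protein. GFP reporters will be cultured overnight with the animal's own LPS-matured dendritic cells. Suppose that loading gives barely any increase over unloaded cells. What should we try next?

The presenters need enolase for their own metabolism, so they too may arrive occupied, with class II molecules as the binding sites and home-made peptide as the retained ligand. An autoreactive TCR would fire in both wells and be scored negative. This probably occurs with human Ro60; for macaque enolase it is only a suspicion.

Dialysis cannot strip a supply that living cells renew, so block its display. Before raising the dose, treat unloaded and loaded cells with a macaque-reactive class II-blocking antibody or its isotype, starting at 10 µg/mL. Endogenous presentation should give a high unloaded signal that blockade lowers. In that event, keep the TCR and test added protein on 50,000 monocytes or 300,000 blood mononuclear cells per well, where a rise may still be visible.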